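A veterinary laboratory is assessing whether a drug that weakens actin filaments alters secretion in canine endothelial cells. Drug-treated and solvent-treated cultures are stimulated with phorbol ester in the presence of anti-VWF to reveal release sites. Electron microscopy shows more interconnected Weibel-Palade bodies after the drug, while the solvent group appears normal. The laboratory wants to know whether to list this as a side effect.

**Does the normal control justify listing it?**

No. Antibody alone does little, but combined with slowed release it traps cargo and promotes cumulative fusion, probably by stalling membrane retrieval.

**Could longer opening explain it?**

That is insufficient. Actin disruption alone can leave granules open for minutes without extra cumulative fusion.

**What would settle it?**

Evidence is limited to one cell type, so test these cells. Run drug and solvent with and without antibody, label external VWF after fixation, and score the fraction of fused granules touching another. Credit the drug only with the antibody-free difference.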